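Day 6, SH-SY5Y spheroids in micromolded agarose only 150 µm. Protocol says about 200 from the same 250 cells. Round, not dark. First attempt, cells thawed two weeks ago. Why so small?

Most likely your spheroids are healthy and have just grown more slowly than the protocol's. SH-SY5Y growth varies considerably with stock and serum, and can still be sluggish two weeks after thawing. A 150 µm spheroid has about 40% of the volume of a 200 µm one, so you are only a little over one doubling behind.

These are the causes I'd consider, in order:

1. The cells are still recovering or are naturally slower. Give them another passage or two and seed from a flask at 70 to 80% confluence. Match the protocol's medium and serum, commonly DMEM/F12 with 10 to 15% FBS, and change half every two days. Soak the gels in medium beforehand so that their water or saline doesn't dilute it.

2. Fewer than 250 live cells joined each spheroid. SH-SY5Y clump, making counts unreliable, and some cells settle outside the recesses. Dissociate gently but thoroughly, count with trypan blue, and aim for over 90% viability. Check that you multiplied by the right number of microwells, and allow 15 to 30 minutes of settling before gently topping up. Demolding can also roughen the walls and strand cells there for days while the rest form a round spheroid. Focus from rim to bottom in a few wells, and if you see cells on the walls, demold the next gels more gently.

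3. Yours are more compact than the protocol's. If its pictures show looser, irregular aggregates, similar cell numbers could explain both sizes, and nothing needs fixing.

For now, measure the same 20 spheroids again on day 8 or 9. With a volume doubling time of two to three days, they should reach 200 µm around day 9 or 10. Next time, photograph them just after settling and on days 1, 3 and 6. Starting small but growing steadily suggests underloading or stranded cells, while a normal start followed by a lag suggests slow growth.

If you need 200 µm on day 6, seed 250, 400 and 600 cells side by side. At your present growth rate, about 600 should get you there. If the flask also stays slow, test for mycoplasma and thaw another vial.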